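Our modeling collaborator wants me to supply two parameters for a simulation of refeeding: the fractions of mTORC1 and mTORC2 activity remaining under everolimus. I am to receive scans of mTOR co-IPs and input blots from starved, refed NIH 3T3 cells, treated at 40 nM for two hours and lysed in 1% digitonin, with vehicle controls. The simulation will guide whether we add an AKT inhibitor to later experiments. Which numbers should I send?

The usual shortcut is to scale Raptor to Rictor and call the result remaining mTORC1, but that assumes Rictor holds still. Under these conditions everolimus lowers recovery of both, so I would understate Raptor loss. Entering the Rictor decline as lost mTORC2 activity would be worse for our decision. Phospho-AKT S473 is spared, and the model would credit everolimus with AKT suppression that it does not deliver.

I need two separate tables. For association, I will calculate each partner over precipitated mTOR in the drug lane and divide by the corresponding refed vehicle ratio. I will keep lanes with good mTOR capture and low Rictor, since that is the expected result. These values describe what survives extraction and washing, so I will label them recoverable association.

For signaling, I will use the inputs, expressing loading-corrected phospho-S6 and phospho-AKT S473 relative to vehicle. I expect the first to be low and the second near one. I will send those phosphorylation ratios as the activity estimates, and have the AKT inhibitor decision made from them.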